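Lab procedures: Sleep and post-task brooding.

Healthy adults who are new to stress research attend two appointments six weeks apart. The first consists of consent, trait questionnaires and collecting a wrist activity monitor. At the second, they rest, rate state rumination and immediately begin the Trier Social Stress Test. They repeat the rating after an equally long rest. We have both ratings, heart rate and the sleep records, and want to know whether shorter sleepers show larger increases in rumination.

A return visit becomes a concern when it repeats the stressor, because rumination increases can then almost vanish while heart rate still responds. Our first appointment contains no stressor. The second is therefore a first exposure, with a rested baseline directly before it, and the standard analysis applies.

1. Plot both ratings and estimate the mean change. This checks the induction on rumination itself, which heart rate cannot do.

2. Divide each change by SD × √(2 × (1 − r)), where SD is the baseline standard deviation and r is scale reliability. Tally results above 1.96, below −1.96 and in between to distinguish reliable changes from measurement noise.

3. Regress the change on average sleep duration, with the prespecified covariates. Keep sleep continuous, because splitting it discards information.

4. Inspect residuals and influential points, since a few very short sleepers could drive the slope.

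5. Report the slope and confidence interval as an association, because sleep was not assigned. No allowance for earlier exposure is needed.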